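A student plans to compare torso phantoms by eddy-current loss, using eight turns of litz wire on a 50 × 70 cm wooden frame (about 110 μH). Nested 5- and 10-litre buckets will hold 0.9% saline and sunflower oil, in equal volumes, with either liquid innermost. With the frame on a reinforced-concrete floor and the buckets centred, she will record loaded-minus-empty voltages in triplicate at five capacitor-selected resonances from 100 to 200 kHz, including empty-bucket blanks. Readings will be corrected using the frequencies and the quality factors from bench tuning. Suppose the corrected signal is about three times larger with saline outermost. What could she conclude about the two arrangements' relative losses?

The quality factors come from the bench, but the measurements are made above steel reinforcement. The steel can add loss, lowering Q, and shift the inductance slightly. Subtracting the empty reading removes the background, but the circuit's sensitivity still depends on its actual Q, so the bench correction may misstate the absolute losses and their frequency dependence.

For this to spoil the comparison, however, the error would have to differ between arrangements. Both occupy the same position in the same coil, and saline adds only a small resistance. At each resonance, both signals are therefore multiplied by essentially the same incorrect factor, which cancels in their ratio. The steel may also reshape the field somewhat, but should have little effect on its relative strength across the centred buckets.

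She can conclude that the loss is about three times greater with saline outermost. This fits the geometry: loss in a cylinder scales as radius to the fourth power, so an equal-volume shell of the same height dissipates roughly 4 − 1 = 3 times as much as its core.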